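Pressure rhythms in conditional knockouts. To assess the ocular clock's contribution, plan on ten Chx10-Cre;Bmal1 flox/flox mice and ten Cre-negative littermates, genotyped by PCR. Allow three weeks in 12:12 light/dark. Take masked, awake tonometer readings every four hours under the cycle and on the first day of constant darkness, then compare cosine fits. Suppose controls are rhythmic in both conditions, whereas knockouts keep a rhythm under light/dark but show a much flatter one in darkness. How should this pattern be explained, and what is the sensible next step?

A rhythm under light/dark can come from a clock or from direct responses to light, whereas persistence in darkness requires an internal oscillator. The knockouts appear to retain the light-driven component while losing much of the endogenous one. The question is whether anything besides ocular Bmal1 loss could produce that pattern.

The handling steps are weak candidates. Awake readings avoid anaesthetic effects, and restraint and probe contact are shared by both groups and both lighting conditions. A fixed corneal difference would mainly alter the mean or scale of the readings in both conditions. Red working light is not entirely invisible to mice, but if dim and brief it is unlikely to flatten one genotype selectively while controls remain rhythmic.

The Cre transgene deserves more attention because it acts wherever it has ever been expressed. Chx10-Cre recombines in the developing retina, often mosaically, and neither ciliary deletion nor confinement to the eye should be assumed. Routine PCR for Cre and the floxed allele does not establish where deletion occurred. This matters because central clock failure could also give rhythmic pressure under light/dark and flat pressure in darkness. That would require extensive deletion in the suprachiasmatic nucleus or its output pathway, which is not expected with this driver but is worth checking.

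Finally, animals with differing phases can produce a flat pooled curve. They would need to be many hours apart, which is unlikely on the first dark day after entrainment. Individual fits will reveal this.

The likeliest explanation is that Bmal1 in Chx10-lineage cells supports the endogenous pressure rhythm, while light maintains a daily pattern without it. The next step is to record locomotor activity in constant darkness and map BMAL1 loss in retina, ciliary body and suprachiasmatic nucleus, including a deleted-allele PCR on non-ocular tissue. Normal behavioural rhythms with ocular deletion would support a local contribution, while disrupted behaviour would point towards a central cause.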